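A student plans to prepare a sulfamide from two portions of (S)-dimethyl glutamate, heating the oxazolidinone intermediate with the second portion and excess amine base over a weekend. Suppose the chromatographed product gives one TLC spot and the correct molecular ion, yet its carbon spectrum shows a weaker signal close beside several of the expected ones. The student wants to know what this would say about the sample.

Question 1: Would the weaker signals just mean an ordinary impurity?

Answer: They could well belong to a second diastereomer, because this route can give glutamate–glutamate sulfamides as mixtures. The (R,S) form has the same mass as (S,S) and may share its TLC spot. Make a reference with one (R)-glutamate partner and spike it in. If it is resolved from the main signals and the weaker ones grow, it identifies them.

Question 2: Would a match prove that the weekend in hot base was responsible?

Answer: No. That is possible, but so are partly racemic ester and inversion during oxazolidinone preparation. Check the ester by chiral HPLC, and compare the ratio early and late in heating. A rise implicates the heating, whereas a steady ratio points earlier.

Question 3: What should follow if the ester is enantiopure and the product is mixed?

Answer: First try the entire sulfamoyl chloride procedure. Activate with sulfuryl chloride without base, add triethylamine on ice for the coupling, stir for 30 minutes at room temperature, and hydrolyse at room temperature. Then repeat the ratio measurement before using the product.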